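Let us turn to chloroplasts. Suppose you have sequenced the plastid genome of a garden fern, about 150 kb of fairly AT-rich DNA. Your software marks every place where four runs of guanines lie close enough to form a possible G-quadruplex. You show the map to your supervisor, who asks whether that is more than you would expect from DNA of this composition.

Your instinct is to scramble the whole circle and count again. But think about where the guanines live. Plastid ribosomal RNA regions are much richer in GC than most spacers, and a modest rise in guanine brings a large rise in accidental motifs. Scramble everything together and you destroy the places where accidents were likely. The real genome can then win simply by being uneven.

So keep the bases near home. Shuffle within each successive kilobase, preserving dinucleotides, and put the pieces back in order. Do that a thousand times, always searching both strands. Count the shuffles that tie or beat your genome, add one, and divide by 1,001. That is the p-value for your supervisor.

Show the whole-circle result beside it. If only that one is significant, the excess belongs to the neighborhood, although individual motifs might still do something. We are borrowing the kilobase from bacteria, so try 200 bases too, remembering that very small windows can swallow a real effect.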